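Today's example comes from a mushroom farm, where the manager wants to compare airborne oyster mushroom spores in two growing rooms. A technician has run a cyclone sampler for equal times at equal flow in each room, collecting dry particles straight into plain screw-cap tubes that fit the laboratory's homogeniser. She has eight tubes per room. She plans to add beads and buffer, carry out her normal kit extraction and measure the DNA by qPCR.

Should she change anything? Recall when spore recovery needs special thought. If the catch is stuck to adhesive film, people often soak it in acetone or ethanol, throw the film away and extract the dried liquid. That can lose all the signal, perhaps because spores stay behind, residue goes missing or dissolved glue upsets purification. In that situation you beat the film itself, using an adhesive that survives the treatment.

Now look at where her spores landed. They are loose in a plain tube. There is no glue, and nothing is discarded before lysis. Her normal extraction is the right choice, so let us go through it.

First, she pours the beads from a PowerSoil Pro tube into each collection tube and adds 800 µL of lysis buffer, rinsing down the walls. An unused collection tube gets the same treatment as a blank.

Next, she beats the samples. A reasonable programme is two sets of three 45-second cycles at 4.5 m/s, with 15-second rests between cycles and ice after each set. She follows the remaining kit instructions and elutes everything in the same volume, say 36 µL.

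Then she runs the extracts beside standards and a no-template control. The standards give her the line Cq = m × log10(copies) + b, from which efficiency is 10^(−1/m) − 1. For each sample, she calculates 10^((Cq − b)/m) and multiplies by elution volume over template volume. As with any dusty sample, she also runs a dilution to look for inhibition.

Finally, she divides by the volume of air sampled and compares copies per cubic metre between rooms, using the replicate tubes to judge the scatter. If her controls behave, she can report that comparison to the manager just as she intended.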